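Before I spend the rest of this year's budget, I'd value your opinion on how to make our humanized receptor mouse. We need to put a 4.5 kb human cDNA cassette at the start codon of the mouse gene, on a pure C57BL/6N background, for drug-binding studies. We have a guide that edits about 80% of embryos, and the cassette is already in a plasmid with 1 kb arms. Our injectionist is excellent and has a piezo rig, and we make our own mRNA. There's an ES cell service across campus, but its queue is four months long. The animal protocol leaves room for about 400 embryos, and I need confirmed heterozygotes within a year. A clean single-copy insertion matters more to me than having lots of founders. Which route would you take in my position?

I'd inject two-cell C57BL/6N embryos with Cas9-monomeric streptavidin mRNA and a biotinylated donor (2C-HR-CRISPR). The long G2 at that stage favours large insertions, blocked donor ends may reduce concatemers, and the method suits your injectionist and rig. Join the ES cell queue now as well, if you can cancel without charge.

1. Amplify the cassette and both arms with 5′-biotinylated primers and a high-fidelity polymerase. Make sure the donor lacks an intact guide site, remove plasmid with DpnI, and purify thoroughly.
2. Inject both blastomeres at about 45 to 48 hours after hCG, using 75 ng/µl mRNA, 50 ng/µl guide and 20 ng/µl donor.
3. Spend about 50 embryos on a pilot, including ten uninjected controls, and test blastocysts for both junctions. Proceed at roughly 10% positive or better, and halve the donor if development suffers.
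4. Inject about 250 more over two or three sessions, transferring around 20 per recipient and keeping 100 in reserve. I'd budget for 40 to 60 pups and a few candidate founders.
5. Breed two or three founders to C57BL/6N and validate the F1s, since founders are often mosaic. Use long-read sequencing from outside both arms, droplet digital PCR for copy number, and a backbone PCR. Tandem insertions can pass both junction tests, so protect the money for this step.

That should give confirmed heterozygotes in seven to eight months.

Switch to C57BL/6N ES cells if you have no convincing founder when your slot comes up. They let you verify a single copy before making mice and would be my first choice with a looser deadline, but the queue plus germline transmission will take a year or slightly more. Pronuclear injection with Cas9 protein and your plasmid is reasonable if two-cell survival is poor, though usually less efficient. Your cassette leaves too little room for arms in a single AAV.

Before expanding the colony, confirm surface expression and ligand binding in F1 tissue, because a correctly inserted cDNA can still express poorly.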